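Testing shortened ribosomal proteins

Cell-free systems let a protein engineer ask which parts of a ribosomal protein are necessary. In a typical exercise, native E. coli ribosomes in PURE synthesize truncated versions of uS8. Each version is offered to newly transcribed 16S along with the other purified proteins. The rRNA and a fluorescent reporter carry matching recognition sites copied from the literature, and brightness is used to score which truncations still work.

A quick reading could pass a useless truncation as functional, because the ribosomes that made it may also translate the reporter. Particles built from unmodified components are less active than native ones, so even slight leak matters. Depending on the laboratory, an orthogonal Shine–Dalgarno (SD) site can give anything from no detectable leak to around 10% of normal expression. The variation is unexplained, making a local test essential.

Begin by assaying the published reporter and a normal one with native and engineered subunits separately, alongside a blank lacking 16S. Form two ratios:

Leak = native output on the candidate / native output on the normal reporter.

Discrimination = matched-subunit output on the candidate / native output on the candidate.

Choose for low leak and high discrimination, even at some cost in brightness. Only the native ribosomes need to be selective. New subunits that also translate other messages still report their own assembly.

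Should the published pair leak, one remedy is to exchange both the standard strong SD and the anti-SD for their complements, keeping them antiparallel and correctly spaced from the start codon. The reporter now looks like the native rRNA tail and should bind it poorly. Leak may drop to a background of about 2%, although the evidence is narrow and pyrimidine richness does not ensure silence. Repeat the assay with your own leader.

For the screen, combine 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein, including the bS1 that the complemented pair requires. Express each truncation from 4 nM template with a normal SD for two hours first, since late uS8 gives almost no active particles. Then add 20 nM 16S template and 2 nM reporter template, and record for four hours at 37 °C.

Require background signal without the 16S template. Score truncations against full-length uS8 and a reaction without protein template, allowing for competition between templates.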